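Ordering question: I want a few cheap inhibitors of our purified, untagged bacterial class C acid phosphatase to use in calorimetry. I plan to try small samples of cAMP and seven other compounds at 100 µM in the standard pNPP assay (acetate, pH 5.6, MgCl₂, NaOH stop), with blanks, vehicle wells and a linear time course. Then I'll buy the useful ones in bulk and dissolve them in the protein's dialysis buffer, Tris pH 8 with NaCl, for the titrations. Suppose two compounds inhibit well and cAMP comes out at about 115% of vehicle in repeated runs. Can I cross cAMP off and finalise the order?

The first issue is whether 115% is an artefact. Blanks cover compound colour and spontaneous hydrolysis, vehicle wells cover solvent, and the linear time course makes substrate depletion or protection against gradual inactivation unlikely. A repeatable increase therefore suggests that cAMP interacts with the enzyme.

The phosphate's route shows how a ligand could raise the signal. The enzyme first releases nitrophenol and keeps the phosphate on a catalytic aspartate, then passes it to water or sometimes to an alcohol acceptor. The assay counts only nitrophenol. A compound occupying the nucleoside pocket could speed clearance of that intermediate, by assisting hydrolysis or accepting phosphate, while also competing with incoming substrate. The reading would be the balance of those effects, so slight activation could conceal useful binding.

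Next, the compounds move from acetate at pH 5.6 with magnesium into Tris at pH 8 with no stated magnesium. Protonation and the slowest catalytic step can both change, and Tris may itself accept phosphate. If clearing the intermediate no longer limits turnover, competition could dominate and cAMP could become an inhibitor. The two apparent winners could equally weaken, particularly if they bind through a metal lost during dialysis. Calorimetry will measure binding under these new conditions, which the screen has not tested.

So cAMP should stay on the list, and the bulk order should wait. Reversal at pH 8 is a plausible risk rather than a certainty, but it is cheap to check. Use the small samples to run concentration series of cAMP and both hits in the titration buffer, with pNPP near or below its Km and more enzyme if needed. Include matched MgCl₂ in that assay, the dialysis buffer and the ligand solutions. Then buy whichever compounds inhibit there.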